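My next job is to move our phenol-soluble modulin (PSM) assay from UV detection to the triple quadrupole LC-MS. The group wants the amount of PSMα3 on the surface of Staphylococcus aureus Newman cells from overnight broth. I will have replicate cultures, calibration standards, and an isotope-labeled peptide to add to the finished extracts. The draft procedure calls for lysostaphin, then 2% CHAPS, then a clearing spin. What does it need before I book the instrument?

The extraction needs changing first. In these very cultures, the cleared digest contains less PSMα3 than a wash of intact cells, even though it contains more proteins. A better detector cannot restore peptide that never reaches the vial, and a labeled standard added after clearing corrects only for what happens afterward.

My procedure will be this:

1. I'll record the culture density and harvest 5 ml at 2,300g for 20 minutes.
2. Leaving out the enzyme, I'll resuspend the pellet in 300 µl of 6 M guanidine hydrochloride and vortex for 10 minutes. A 2% CHAPS wash also extracts PSM, but the detergent interferes with electrospray. Water and 5 M sodium chloride won't do the job.
3. I'll centrifuge at 20,400g for 5 minutes and collect the supernatant. These settings are serviceable, though not necessarily the best.
4. I'll reserve a portion for a gel, add the labeled peptide to the rest, and desalt it. Then I'll run reversed-phase LC-MS against calibrators treated the same way and normalize to cell equivalents.
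5. I'll precipitate the reserved portion with 10% trichloroacetic acid to remove guanidine, and run it on SDS-PAGE beside lysate from an equal number of cells. A sparser lane would argue against wholesale breakage, although small peptides might still escape.

Why does digestion lower the yield? The peptide might stick to liberated proteins or lipids, or proteases might cut it during the incubation. Both are plausible, and neither has been established. I don't need to choose between them, because washing recovers more in either case. Nor will I subtract the wash from a lysate to estimate an internal pool, since the lysate isn't a total.

I'm rewriting the draft around the guanidine wash, with results reported as extractable surface PSMα3.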